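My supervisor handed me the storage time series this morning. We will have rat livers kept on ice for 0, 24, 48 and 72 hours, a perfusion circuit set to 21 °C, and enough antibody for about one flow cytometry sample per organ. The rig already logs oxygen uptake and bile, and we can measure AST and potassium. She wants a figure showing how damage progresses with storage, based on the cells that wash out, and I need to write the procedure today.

The natural move is to catch the first fluid out of the vein, since days of loosened cells ought to be waiting there. But that could make my 72-hour livers look healthier than my 24-hour ones, with a hepatocyte share approaching an order of magnitude lower. The most damaged organs deliver their intact hepatocytes later in the run. Perhaps the early ones have burst, or perhaps detachment takes prolonged flow. I do not need to settle that to see that my one sample must span the whole recirculation.

This is what I will write down.

1. I will divert the first 100 ml, keeping a little for AST and potassium.
2. I will recirculate about 400 ml for exactly three hours. Duration and pressure limits must match across livers, because shedding changes as perfusion goes on.
3. I will mix and collect that perfusate before adding any fresh fluid. A closing flush would probably order the groups too, but with less separation.
4. Within an hour, I will concentrate the cells at 200 g and stain them.
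5. I will gate whole nucleated cells and treat those with ASGR1, but without CD45 or SE1, as presumed hepatocytes.
6. I will plot 100 × hepatocytes / all nucleated cells by group. Absolute counts get a second panel, since total release may roughly halve with the longest storage.
7. I will check that the share climbs with AST and drops as bile output and oxygen uptake improve.

That last check matters because support for the approach is thin. I should also expect enough scatter that neighboring time points may overlap. The caption will describe a ranking of groups and make no claim about which individual livers could be transplanted.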